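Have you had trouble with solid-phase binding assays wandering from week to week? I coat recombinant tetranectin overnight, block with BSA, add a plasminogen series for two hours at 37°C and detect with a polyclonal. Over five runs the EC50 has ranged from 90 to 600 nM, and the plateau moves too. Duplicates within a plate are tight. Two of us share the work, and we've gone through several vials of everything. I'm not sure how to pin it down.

My first suspect is the plasminogen changing between vials or during incubation. Trace plasmin converts Glu-plasminogen to the more open Lys form, which binds many partners more tightly, and two hours at 37°C encourages that. Preparations can also contain lysine or aminocaproic acid, which compete for the kringle 4 site that tetranectin binds. Dialyze one lot of Glu-plasminogen, check A280, freeze single-use aliquots and add about 1 µM aprotinin to the diluent.

Next comes calcium, which weakens tetranectin's binding to plasminogen. Share one batch of buffer and protease-free BSA, and see whether 1 mM EDTA changes the curve. Variable coating or development is the third candidate, especially for the plateau, so standardize the tetranectin aliquots, antibody lot and substrate time. Tight duplicates exclude none of these.

To separate them, have both of you run two plasminogen vials, with and without aprotinin, on one plate using shared buffers. A vial difference implicates the stock, an aprotinin effect suggests proteolysis, and an operator difference points to dilution technique. If everything agrees, compare tetranectin vials and buffers next. Also run leftover plasminogen on a reducing 7.5% gel, where the Lys form runs about 8 kDa smaller.

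From then on, include uncoated wells and a reference curve on every plate, and report EC50 relative to that reference. If you need a true affinity, move to SPR.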